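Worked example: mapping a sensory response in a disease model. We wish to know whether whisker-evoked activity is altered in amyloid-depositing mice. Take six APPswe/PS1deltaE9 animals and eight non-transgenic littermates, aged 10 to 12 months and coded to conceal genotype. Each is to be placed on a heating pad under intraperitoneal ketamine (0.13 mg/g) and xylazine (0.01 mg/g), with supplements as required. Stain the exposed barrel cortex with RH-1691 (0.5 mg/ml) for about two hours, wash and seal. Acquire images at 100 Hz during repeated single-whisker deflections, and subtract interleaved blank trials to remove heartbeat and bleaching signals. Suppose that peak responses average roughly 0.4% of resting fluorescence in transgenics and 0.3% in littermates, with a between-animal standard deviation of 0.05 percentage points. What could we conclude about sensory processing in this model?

I make the difference 0.1 percentage points, or two standard deviations, with a rough 95% interval of 0.04 to 0.16. Could the preparation have produced that?

The dye might stain plaques and vascular amyloid as well as membranes. That would add resting fluorescence without a voltage signal, shrinking the transgenic fractional response. To inflate it by a third, transgenics would instead need about a quarter less resting light for the same evoked signal, which seems unlikely with identical staining, washing and sealing. RH-1691 can also affect neuronal excitability, but both groups receive it, and I have no specific reason to expect a large differential effect.

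Ketamine blocks NMDA receptors and xylazine suppresses noradrenergic tone, and amyloid pathology affects both systems. Anaesthetic depth can change evoked amplitudes substantially, so I take this more seriously. However, it would need to differ consistently between genotypes despite blinded supplementation as required, hours after the fixed induction dose. The heating pad limits differential cooling too. I would compare supplement totals, breathing and prestimulus activity, but I expect depth mainly to add scatter.

I would conclude that whisker-evoked population depolarisation in superficial barrel cortex is about a third larger in these transgenics under ketamine and xylazine, consistent with cortical hyperexcitability. Because the dye mostly reports subthreshold membrane potential, this does not establish more spiking, identify the mechanism, or show that awake responses or perception differ.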